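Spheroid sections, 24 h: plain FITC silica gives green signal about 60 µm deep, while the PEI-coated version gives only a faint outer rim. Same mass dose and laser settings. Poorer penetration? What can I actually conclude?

You can conclude only that less fluorescence is detected with the PEI version. Coatings containing PEI can dim FITC silica severalfold or more, enough to push deeper signal below background. Poorer penetration is also plausible, because cationic particles bind the outer cells, but both would give the same picture.

The dimming may reflect local acidity around PEI, amine quenching or dye loss, and its size depends on the formulation. Meanwhile, the plain particles' 60 µm signal could partly be dye released as silica dissolves.

First, read both stocks at equal silica mass in medium and at pH 5. Don't use those ratios to convert image intensity into particle amounts, since acidic endosomes and spheroid interiors change brightness again. Then incubate each in medium for 24 hours, ultrafilter, and apply the filtrate to spheroids to test for released dye. Check DLS in medium too, since aggregation alone could exclude the PEI particles.

With your existing images, use equatorial sections, subtract untreated background, and plot intensity against depth, normalised to each rim. A steeper decline with PEI supports poorer penetration, provided its signal is well above noise. Otherwise, reimage with a longer exposure.

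For the repeat, use five to ten spheroids per group across three experiments, mount at pH 8 to 8.5, and include a viability stain, since PEI can damage the rim. Before claiming poorer penetration, confirm it using cores with a covalently bound, pH-insensitive rhodamine or far-red dye, checking their brightness after coating too.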